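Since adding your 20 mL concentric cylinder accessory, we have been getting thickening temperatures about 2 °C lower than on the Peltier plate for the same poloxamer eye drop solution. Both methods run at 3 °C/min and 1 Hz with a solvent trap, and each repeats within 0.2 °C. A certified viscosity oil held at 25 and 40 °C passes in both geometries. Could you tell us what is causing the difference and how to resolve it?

The most likely cause is thermal lag at 3 °C/min, which an isothermal oil check cannot reveal. A 20 mL sample that trails the sensor makes the cylinder read high on heating and low on cooling. However, a large cup can also read low on heating, possibly because the sensor warms more slowly than the liquid. At your rate, a 40 second lag would give 2 °C. This does not happen in every setup, so check the direction and size in yours.

1. Run both geometries at 3, 1, 0.5 and 0.2 °C/min, with fresh sample each time. If the gap closes, use a rate in the slow range where the thickening temperature stops moving. If it is still moving, go through the transition in 1 °C steps, holding until the signal is steady, typically 10 minutes in the cup.
2. Compare the displayed temperature with a fine thermocouple in the sample, with the motor stopped, during both a ramp and a hold. An offset that disappears on holding is lag.
3. If the gap remains at slow rates, overlay the complex viscosity curves. The cylinder's larger area resolves thin liquids better, so it can detect thickening earlier. Use the same strain within the linear range, and a shared viscosity threshold well above both noise floors.
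4. If the whole curve is shifted but the temperatures agree, check loading. Slight concentration increases lower poloxamer's transition, while condensation on a cold plate dilutes the small sample and raises it. Load from one vial onto dry surfaces above the dew point, cover promptly and equilibrate for 15 minutes.

Until the methods agree, keep using the plate for comparisons with your existing results.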